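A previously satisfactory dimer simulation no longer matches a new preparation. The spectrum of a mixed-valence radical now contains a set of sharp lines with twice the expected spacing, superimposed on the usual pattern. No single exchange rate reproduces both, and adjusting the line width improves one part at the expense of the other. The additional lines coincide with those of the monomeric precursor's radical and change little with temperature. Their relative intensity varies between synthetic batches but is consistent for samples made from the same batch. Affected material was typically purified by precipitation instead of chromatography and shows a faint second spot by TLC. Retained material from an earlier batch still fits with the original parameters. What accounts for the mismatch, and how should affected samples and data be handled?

The new preparation almost certainly contains residual monomeric precursor, which is oxidized or reduced alongside the dimer. Its spin stays on one unit and shows the full hyperfine coupling, whereas fast exchange in the dimer halves the spacing. Slowly exchanging dimer could look similar, but the batch dependence, weak temperature response and second TLC spot all point to contamination. The original model remains valid.

1. Confirm the assignment by co-spotting with the precursor, and check the starting dimer by NMR or LC-MS.
2. Purify affected material by chromatography before generating the radical, since precipitation evidently carries the monomer through. Remake the samples and check that the original parameters fit.
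3. Refit existing spectra as a sum of dimer and monomer, fixing the monomer parameters from a spectrum recorded under matching conditions. Its fraction should agree across samples from one batch.
4. Discard rates from single-component fits to affected spectra, and remeasure wherever the corrected rate depends strongly on the monomer fraction. This is likeliest at low temperature, where the two patterns become similar.

Quantify the components by double integration, because sharp lines make a small impurity look large. The result is a fraction of the radicals, which can differ from the bulk composition if the redox potentials differ. Recheck any optical or electrochemical data from those batches, and make a TLC check routine.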